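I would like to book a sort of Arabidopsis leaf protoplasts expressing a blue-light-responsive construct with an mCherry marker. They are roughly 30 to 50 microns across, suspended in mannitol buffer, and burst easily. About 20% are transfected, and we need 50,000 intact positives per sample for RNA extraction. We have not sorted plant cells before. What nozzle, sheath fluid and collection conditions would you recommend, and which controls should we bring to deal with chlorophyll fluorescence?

I'd book a 130 micron nozzle at about 10 to 12 psi, with a low sample rate and gentle agitation. A 200 micron nozzle is gentler if available, while 100 microns risks bursting the largest cells. Ordinary PBS sheath often works because contact is brief, but if a pilot shows damage, ask for 0.4 M mannitol with MES and enough KCl for drop charging. Avoid calcium with PBS, as it precipitates.

Bring about a million protoplasts per sample, at roughly one million per mL, passed through a 70 micron mesh. You need 250,000 in theory, but losses are substantial. Allow 30 to 60 minutes each.

For RNA, sort straight into TRIzol LS, keeping three volumes per volume collected, and freeze promptly. Measure that volume in the pilot, because 50,000 large drops can approach half a millilitre or more. Sort some into cold mannitol buffer too, to check integrity under a microscope.

Excite mCherry at 561 nm, collect around 610/20, and plot it against chlorophyll at about 680 nm. Bring mock-transfected protoplasts to set the gate, since stressed cells autofluoresce, and a strong mCherry-only sample. Fluorescein diacetate on a spare aliquot helps distinguish intact cells from debris.

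Keep samples in foil and include an identically sorted dark control, because room light and the 488 nm laser can activate your construct.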